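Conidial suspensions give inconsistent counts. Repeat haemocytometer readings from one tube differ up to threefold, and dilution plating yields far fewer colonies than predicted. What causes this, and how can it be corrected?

Clumping is the likeliest cause of both problems. Many conidia are hydrophobic, so they enter the chamber unevenly, and each clump yields only one colony. Chains or clusters under the microscope confirm it.

Harvest in saline with 0.05% Tween 80, rising to 0.1% if necessary. Vortex with sterile glass beads for one to two minutes, then filter through Miracloth or glass wool. Stubborn clumps may need a minute or two in an ultrasonic bath. Keep Tween in the dilution blanks too, as spores stick to tubes and tips.

Settling or floating and small counts add further scatter. Mix immediately before every transfer, let the loaded chamber settle for a few minutes, and count at least 200 conidia per loading. Separate loadings should then agree within about 20%.

If counts become consistent but colonies remain few, check viability. Spread some suspension on potato dextrose agar, incubate for 16 to 24 hours (less for fast growers) and score 100 to 200 conidia for germ tubes. Fresh preparations commonly exceed 90%. If yours is much lower, harvest a younger culture and use it that day. Good germination points instead to plating losses, so use spread plates to avoid hot agar, aim for 20 to 80 colonies and count before they merge.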